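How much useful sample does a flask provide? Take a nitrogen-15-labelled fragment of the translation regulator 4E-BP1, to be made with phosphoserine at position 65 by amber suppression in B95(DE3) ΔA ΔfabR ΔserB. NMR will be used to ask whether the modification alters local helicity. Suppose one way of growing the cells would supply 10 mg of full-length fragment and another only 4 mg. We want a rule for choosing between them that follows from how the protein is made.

Begin at the amber codon. This host lacks release factor 1, which would normally terminate translation there. Let a be the fraction of completed chains that receive phosphoserine, the remainder receiving ordinary amino acids. Let r be the fraction of those phosphates that survive cellular phosphatases. The phosphorylated fraction is then f = a × r, and a full-length yield Y contains Y × f of the desired protein.

Every one of these chains is full length, so Y cannot reveal f. In this strain, high-density labelling keeps Y high while f falls, at worst, to about 0.1. Whether a or r is responsible is unsettled. Low-density growth at 37°C raises f to roughly 0.8–0.9 or better.

With those fractions, the hypothetical 10 mg would contain just 1 mg of phosphoprotein, whereas the 4 mg would contain over 3 mg and give a spectrum dominated by it.

Hence we choose by f, measured as the shifted share on a Phos-tag gel. Grow the fragment in complete labelled medium at 37°C, induce with 0.11 mM IPTG at an OD600 near 0.8, and collect the cells about 4 hours afterwards.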